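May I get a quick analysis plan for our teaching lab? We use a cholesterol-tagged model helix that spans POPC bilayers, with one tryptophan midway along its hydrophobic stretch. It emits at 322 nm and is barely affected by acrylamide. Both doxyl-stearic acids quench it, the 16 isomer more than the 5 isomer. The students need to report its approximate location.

Have them compare the two quenching constants and assign the tryptophan to the stronger probe's region. They should fit I₀/I = 1 + Ksv[Q], with I₀/I as unquenched over quenched intensity and [Q] as probe concentration in the membrane. Here that indicates the bilayer core.

This reading can fail for a peptide dangling from a lipid anchor, where 16-doxyl alone quenches, probably by reaching the surface. Your residue is held within a membrane-spanning helix, responds to both probes and is shielded from water, so the standard assignment stands.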